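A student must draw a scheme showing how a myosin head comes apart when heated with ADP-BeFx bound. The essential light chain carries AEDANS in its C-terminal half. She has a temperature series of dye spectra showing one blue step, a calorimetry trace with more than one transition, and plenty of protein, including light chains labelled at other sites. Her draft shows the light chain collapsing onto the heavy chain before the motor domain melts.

Question 1. Which measurement matters most before she keeps that drawing?

She needs unheated spectra of the labelled light chain, both free and bound. Her drawing assumes that bluer emission means burial, but the free chain can itself peak about 5 nm further to the blue. Release could therefore produce her step. That direction rests on limited spectra, so she must check her own site. Matching spectra would mean that release alone cannot explain it.

Question 2. How should she test for release?

She should excite at 365 nm, normalize L = I450/I535, and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] for midpoint T0.5 and width d. Next she should heat the free chain, where a flat L suggests that the step requires the complex. Similar transitions from labels near and far from the interface would favour wholesale unfolding or release over one lost contact.

She should then repeat with an equal mass of αB-crystallin to delay aggregation. A step that stays put argues against burial in aggregates. Finally, she should withdraw aliquots during heating, cool them, spin at 140,000 g for 20 minutes and run the supernatants on gels. Light chain remaining after all the heavy chain has pelleted supports release. She should expect only about half, since aggregates may trap the rest.

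Question 3. What can the finished scheme claim?

She should align the dye curve with calorimetry and tryptophan fluorescence (I320/I365), which follows the motor domain. Heating rates must match, for example at 1°C/min, because denaturation is irreversible. The tryptophan runs must omit crystallin, which contains tryptophan.

If the checks agree and the step lies near the first calorimetric transition, several degrees below motor melting, she can draw probable release accompanying regulatory-domain unfolding. Both belong on one arrow, since their order is unresolved and pelleting cannot time release precisely. The dye may also miss transitions.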